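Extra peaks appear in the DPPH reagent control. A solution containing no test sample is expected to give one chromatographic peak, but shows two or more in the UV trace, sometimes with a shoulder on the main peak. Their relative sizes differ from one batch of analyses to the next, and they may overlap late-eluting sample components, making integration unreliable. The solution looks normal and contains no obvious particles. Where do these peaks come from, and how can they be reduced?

The main extra peak is most likely DPPH-H, the reduced form of the reagent. Some is present in the solid, and more forms in solution and during the run, so its size varies between batches. It absorbs strongly near 330 nm and elutes just before the radical on C18, while the solution still looks purple.

The sources to consider, likeliest first, are these:

- The reagent has been reduced or degraded by light, warmth, age or solvent impurities. Prepare it daily in HPLC-grade methanol in amber glass, keep it cool, and change the lot if fresh solutions remain poor.
- The mobile phase is consuming the radical. Water-rich gradients convert it to DPPH-H, and acid can produce further peaks. Omit acid and start with more organic solvent if the separation allows.
- Sample residues in the injector or column are carrying over or reducing DPPH during the run. Strengthen the needle wash, replace the guard and add a high-organic flush.
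- The injection solvent is distorting the peak. A shoulder with the same spectrum as the main peak suggests this, so halve the injection volume. If other compounds still split too, suspect the column inlet.
- Solvents, filters or vials are contributing contaminants. Replace whichever produces peaks in a blank.

To separate these, run a solvent blank, fresh DPPH, aged DPPH and, last, DPPH treated with a little ascorbic acid, recording at 330 and 517 nm. The late peak that grows with ascorbic acid is DPPH-H. Peaks that grow with age come from the reagent, and those in the blank come from the system or consumables. A raised baseline bridging two peaks suggests conversion on the column.

If you need a water-rich gradient, inject DPPH alone at 0.5 to 3 mM and work where the ratio of radical to DPPH-H has levelled off without detector saturation, scaling up samples to match. This may take about 2.5 mM, depending on the system.

Some DPPH-H is unavoidable, so aim for a small, consistent peak. Quantify the remaining radical at 517 nm, where DPPH-H and most sample components contribute little. If you need sample peaks in the UV, flatten the late gradient or try a phenyl-hexyl column, and exclude any that remain overlapped. Simply subtracting the control will not work, because antioxidants in the sample generate additional DPPH-H.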